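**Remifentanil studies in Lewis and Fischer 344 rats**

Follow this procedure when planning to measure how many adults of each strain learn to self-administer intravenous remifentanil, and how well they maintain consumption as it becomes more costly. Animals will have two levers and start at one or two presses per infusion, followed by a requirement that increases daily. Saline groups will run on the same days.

1. **Fix the rules first.** Specify an escalation scoring window and a high-intake cutoff, working from the saline limit in step 2 and adjusting locally. This keeps results from influencing them.
2. **Take an early count.** Across the three most recent consecutive low-cost sessions, active presses must average at least twice inactive presses, and mean infusions must top the saline mean's upper 95% confidence limit. This tests both preference and consumption.
3. **Continue passers and high-intake rats lacking only preference.** Among adolescent rats taking nicotine, some such animals discriminate during escalation, and including them narrows a strain gap. Routine exclusion would conceal whether that happens with remifentanil in these adults, where it is not established.
4. **Add late acquirers.** Credit retained rats that achieve 2:1, and analyze their demand, so estimates extend beyond early discriminators.
5. **Compare strains under each count.** Subtract one strain's percentage acquiring from the other's, without and with late acquirers. Matching gaps show the rule is immaterial to that comparison.
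6. **Keep both results.** The later one is not inherently better, since only failures are retested. Tabulate the pair with intake from every animal.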